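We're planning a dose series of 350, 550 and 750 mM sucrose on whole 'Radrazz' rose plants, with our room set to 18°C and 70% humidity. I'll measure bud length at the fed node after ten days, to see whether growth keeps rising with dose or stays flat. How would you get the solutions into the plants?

Most people would thread a covered cotton wick through the stem. However, evaporation crystallizes sugar on covered wicks at 300 mM or more, which includes all your doses. Any resulting loss of delivery remains uncertain, so a flat curve would be ambiguous.

Instead, cut the node's leaf back to the two leaflets nearest the stem and immediately submerge the tip of its central stalk, refilling as needed. Make about 3% of each dose ¹³C-sucrose. Accept "no response" only after stems from days four and eight show enrichment above identically trimmed, water-fed controls.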